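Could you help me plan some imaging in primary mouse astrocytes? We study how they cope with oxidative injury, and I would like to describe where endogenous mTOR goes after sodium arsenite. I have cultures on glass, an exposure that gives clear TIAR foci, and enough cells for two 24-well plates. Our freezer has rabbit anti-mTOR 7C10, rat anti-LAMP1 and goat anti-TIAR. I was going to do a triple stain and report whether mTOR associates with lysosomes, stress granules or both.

That triple stain could lead you to report that astrocytes keep mTOR out of granules when your antibody simply fails to show it there. Different mTOR antibodies reveal different pools, and 7C10 shows the lysosomal one. Relying only on a granule-detecting antibody risks the reverse error, making lysosomes look empty.

Your first job is therefore to obtain a second antibody, such as Santa Cruz sc-1549-R, that stains mTOR in granules. If you cannot get it, try antibodies to several different epitopes on arsenite-treated cells and look for signal in TIAR foci.

Next, split each condition, untreated and stressed, across sister coverslips. Use 7C10 on one and sc-1549-R on the other, since an anti-rabbit secondary would recognize both. Your rat and goat markers can go on every coverslip with suitable cross-adsorbed secondaries. Fix in paraformaldehyde and permeabilize with Triton.

Reserve another pair for Raptor, which is specific to mTORC1. It can leave lysosomes for granules while 7C10 staining persists, so mTOR alone will not locate the complex. Raptor-positive granules without mTOR should make you doubt the mTOR antibody first.

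For analysis, draw masks from LAMP1 and TIAR, then calculate enrichment as the mean signal in a mask divided by the mean in adjacent cytoplasm. Report each antibody on its own. Their relative brightness cannot tell you how the protein is divided between compartments.

Finally, establish that this works in astrocytes. The selectivity rests on qualitative observations, may vary with cell type, and could partly reflect cross-reactivity. Confirm mouse reactivity, knock down mTOR to test both signals, and check whether RagA/RagB depletion disperses the lysosomal one. As a reference, include serum-starved HeLa cells given 0.5 mM arsenite for one hour. Expect most to gather mTOR-positive lysosomes next to the nucleus, with granules lying outside that cluster.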